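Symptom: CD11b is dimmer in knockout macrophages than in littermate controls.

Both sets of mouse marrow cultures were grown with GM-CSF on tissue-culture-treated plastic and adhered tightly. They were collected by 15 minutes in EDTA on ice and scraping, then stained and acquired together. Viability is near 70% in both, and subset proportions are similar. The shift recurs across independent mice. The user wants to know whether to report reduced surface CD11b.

Go ahead with the ordinary comparison of live-cell intensities between genotypes. Exclude debris, doublets and dead cells, apply the same macrophage gate throughout, and take the median CD11b fluorescence for each mouse. Report the difference or ratio between genotypes with a confidence interval, counting mice as the replicates.

Dim CD11b can be a harvesting artifact when tightly attached macrophages are coaxed off with Accutase at 37°C. The enzymes probably cleave some of the protein, and two genotypes need not lose the same amount. In that situation, the remedy is to stop after ten minutes at room temperature and gently scrape the rest.

These cells, however, were lifted with cold EDTA and never met a detachment enzyme. Digestion cannot explain the shift, and there is no reason to repeat the harvest or add another detachment control.

Losing roughly three cells in ten is expected when such cultures are collected without enzymes, and the similar viability and subset proportions give no sign of unequal recovery. Provided the routine staining controls are satisfactory, report lower surface CD11b staining on live knockout macrophages, and state the dish type and collection procedure.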